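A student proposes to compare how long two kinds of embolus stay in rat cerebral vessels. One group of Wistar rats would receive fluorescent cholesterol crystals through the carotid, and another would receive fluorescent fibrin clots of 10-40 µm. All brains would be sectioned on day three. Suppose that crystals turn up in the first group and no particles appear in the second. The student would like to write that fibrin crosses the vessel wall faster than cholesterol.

**1. Why would the student's claim be unjustified?**

It treats absence as evidence of passage through the wall. Such clots can be undetectable in both vessels and parenchyma one day after successful delivery to a rat. They might dissolve, wash out, lose their dye, or cross and then degrade, but none of these has been demonstrated. In this design, the injections could also have failed.

**2. How can failed delivery be distinguished from later disappearance?**

Include a sparse dose of differently coloured polystyrene beads in each suspension. Beads of 15-25 µm remain detectable for a week. Exclude a brain with far fewer than expected. A normal bead count without clots shows that the injection arrived.

**3. When should the two materials be compared?**

Compare them at about one hour, when occluding clots are expected. To justify anything later, first inspect a few rats given clots and beads at 1 and 24 hours, and lengthen the schedule only if clots persist. Otherwise, keep the comparison early, and study wall crossing over days in a separate bead group.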